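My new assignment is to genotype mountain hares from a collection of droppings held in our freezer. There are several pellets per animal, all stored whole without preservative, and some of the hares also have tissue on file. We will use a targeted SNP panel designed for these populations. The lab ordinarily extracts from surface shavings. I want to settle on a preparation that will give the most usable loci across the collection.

I know that shavings from frozen koala pellets leave about two thirds of loci uncalled, while washes made from fresh ones leave about a sixth. But I have another species, and my pellets are already frozen. Part of the koala gain may come from never freezing the whole pellet, so I can't assume I'll get it.

I'll test on matched pellets from the freezer, choosing hares with tissue. One pellet gets shaved. Its partner goes intact into a 5 mL tube with 800 µL of PowerFecal Pro CD1, gets 10 inversions and comes out again. That wash goes directly to −20°C, to be extracted inside a month. It enters the kit's first step, followed by an hour at 65°C and seven minutes on the vortex at full speed. After finishing, I'll elute in 100 µL and concentrate to 50 µL.

DNA yield won't pick the winner, since microbes and forage contribute to it. I'll count uncalled loci and separately check agreement with tissue. I'll wash the rest only if washing calls more loci and those calls agree.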